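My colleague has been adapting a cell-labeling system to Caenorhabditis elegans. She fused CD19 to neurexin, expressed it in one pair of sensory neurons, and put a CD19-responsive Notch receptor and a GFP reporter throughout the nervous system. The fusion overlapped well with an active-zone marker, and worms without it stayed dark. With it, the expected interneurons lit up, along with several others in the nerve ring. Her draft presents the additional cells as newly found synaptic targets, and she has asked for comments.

The draft's conclusion goes beyond its controls. Dark worms show that labeling needs the ligand, but they do not show that it needs a synapse. Neither does the colocalization. In Drosophila, neurexin fusions with persuasive active-zone enrichment label projection neurons belonging to other glomeruli. Residual ligand at nonsynaptic contacts is the likely reason, and the nerve ring is full of such contacts.

She should use the worm's reconstructions to list neurons that consistently adjoin her donors without receiving synapses from them. After confirming receptor expression in those cells, she should score their labeling with and without ligand. Any excess over background disqualifies the construct.

I would run synaptobrevin and syndecan fusions alongside it, since both can trace selectively in flies. She should not dismiss either for appearing on axons, because syndecan does so while remaining selective. Findings from different groups disagree, and fly performance may not transfer, so each needs this same worm test. Her additional cells should be called candidates until ultrastructure or paired recordings support them.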